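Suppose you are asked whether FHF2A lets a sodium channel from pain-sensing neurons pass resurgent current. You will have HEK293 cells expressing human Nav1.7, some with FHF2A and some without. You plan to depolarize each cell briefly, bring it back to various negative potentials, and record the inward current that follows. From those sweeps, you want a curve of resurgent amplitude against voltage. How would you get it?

The standard answer is to take the largest inward current after the tail. Before using it, ask whether anything besides resurgence could supply that maximum.

For one relative of this channel, something can. Human Nav1.9 in HEK293 cells responds to repolarization with a slow current that lasts at least a second, even without any FHF. There you have to measure the early resurgent hump by itself and report the slow current separately.

But our cells express Nav1.7. With FHF2A, this channel gives a small delayed peak at roughly 10 ms. That current decays, and it is missing when FHF2A is left out. No slow, sustained component grows up to compete with it, so the maximum after the tail is just what we want.

Here is the procedure. First, record the peak transient sodium current in each cell, so that you can allow for differences in expression. Second, from a negative holding potential, apply a short, strong depolarization, such as 20 ms at +30 mV, and then step to each of your repolarization voltages. Use identical steps in both groups.

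Third, subtract linear leak, estimated at potentials where the channels are closed. Take care over this, because a small offset matters when the signal is also small. Fourth, lay the control traces over the FHF2A traces to see where the tail finishes and the delayed current stands out.

Fifth, find the largest inward current beyond the tail in each sweep. Sixth, divide it by the transient peak from the same cell, and multiply by 100 if you want a percentage. Finally, average across cells and plot the values against repolarization voltage, with the controls analyzed in the same way.

For Nav1.7 with FHF2A, then, use the ordinary peak and call it resurgent current.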